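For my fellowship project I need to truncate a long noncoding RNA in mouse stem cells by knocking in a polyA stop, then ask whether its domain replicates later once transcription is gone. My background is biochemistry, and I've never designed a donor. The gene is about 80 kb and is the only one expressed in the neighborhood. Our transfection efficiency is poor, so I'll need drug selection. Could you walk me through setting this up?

Use Cas9 to insert the stop early in the first intron, with a selection cassette that you remove before measuring anything. Removal matters because the marker's promoter would put transcription back into the domain and could keep it early, hiding your effect.

1. Confirm the start site from CAGE or nascent RNA data, checking for alternative promoters. Test two or three guides about 1 kb downstream, clear of the CpG island, splice sites, enhancers and CTCF sites.
2. Build a plasmid with 800 bp homology arms flanking a triple SV40 polyA signal, oriented with the gene, followed by PGK-puro-deltaTK between two FRT sites in the same orientation. Flank the stop with loxP sites, also in the same orientation, for a later rescue. Make sure the insertion disrupts the guide target, and sequence the whole plasmid, since repeats can recombine.
3. Transfect a few million cells with donor and a Cas9 plasmid lacking puro resistance. After 48 hours, select with 1 to 2 µg/mL puromycin for about a week and pick around 48 colonies.
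4. Check both junctions using primers outside the arms, loss of the wild-type allele, and copy number by ddPCR. You need both alleles targeted, and a second donor carrying hygromycin resistance helps. In a hybrid line, one is enough, with the other as your control.
5. Withdraw the drug, transiently express Flpo, and add 2 µM ganciclovir about five days later. This recovers excised cells despite poor transfection. Confirm excision by PCR and check the karyotype.
6. Measure nascent transcription by intronic RT-qPCR at several points across the 80 kb, aiming for at least a 90% drop, because polyA stops can leak.

Then compare two or three independent clones with the parent by Repli-seq or BrdU-IP qPCR. If the domain moves later, removing the stop with Cre should restore it. Budget three to four months.

If readthrough persists, delete the promoter or use CRISPRi, though both also alter the promoter's DNA or chromatin, making it harder to credit transcription alone.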